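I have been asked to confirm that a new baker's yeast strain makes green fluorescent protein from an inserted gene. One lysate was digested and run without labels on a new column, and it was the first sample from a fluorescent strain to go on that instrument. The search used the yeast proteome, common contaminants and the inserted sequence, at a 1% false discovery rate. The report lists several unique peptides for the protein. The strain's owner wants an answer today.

Before I lean on a peptide count, I should think about when it misleads. That happens when the target belongs to a family of very similar proteins, where samples without the gene can still show a few supposedly unique peptides. Misassignment from relatives and carryover are possible explanations, although neither is proven. With such a target, I would compare samples on both coverage of the distinguishable sequence and the strength of the same peptides.

Yeast, however, has no relatives of green fluorescent protein, so there is no similar protein to be mistaken for it. No earlier fluorescent strain could have left material in the system. The lysate was also run alone, so no other channel could have lent it signal.

The ordinary rule of two unique peptides is therefore suitable. I will check that at least two distinct peptides pass the filter, have convincing fragment spectra and match nothing else in the database. If they do, I will report the protein as detected and send the owner the peptide table this afternoon.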